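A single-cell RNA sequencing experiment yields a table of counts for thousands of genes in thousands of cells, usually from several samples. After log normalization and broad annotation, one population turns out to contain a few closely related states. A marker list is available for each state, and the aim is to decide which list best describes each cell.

A marker's measured expression is its population mean plus a cell-specific deviation. The deviation distinguishes states, so subtracting controls should cancel the mean. Whatever remains is added to every cell.

Standard scoring draws controls from about 25 expression bins. The top bin, where markers often sit, is too wide for the means to cancel. Each list therefore inherits its own offset, even without shared genes, and one label can swallow related states.

Requiring equal means leads to Adjusted Neighborhood Scoring, the appropriate default. Pool the population's samples and sort genes by mean expression. Discard markers among the top 50, which cannot be matched. For each list, remove its genes from the ranking and average the gene means in every window of 100 consecutive genes. Each marker's controls are the window closest to its own mean. Then label each cell by its largest value of:

score = mean over markers of (marker expression − mean control expression).

Every score should now average near zero. Being relative to the pooled cells, it cannot prove that a state is present.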